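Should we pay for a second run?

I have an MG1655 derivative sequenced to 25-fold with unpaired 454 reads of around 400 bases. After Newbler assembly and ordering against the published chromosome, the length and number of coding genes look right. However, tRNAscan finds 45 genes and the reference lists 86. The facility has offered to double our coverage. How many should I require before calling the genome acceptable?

Best answer: Your 45 is normal, so save the money. This pipeline recovers about half of K-12's tRNA genes. Repeats longer than a read break the assembly, and the affected tandem arrays usually vanish whole, as do most tRNAs in rRNA operons. Doubling coverage leaves those repeats just as unbridgeable. Aim for about 46, provisionally 39–53, and check that unvalidated range against trusted drafts processed identically. Align your draft to the reference to confirm that the absences fall at repeat breaks, and investigate any isolated tRNA missing from unique sequence.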